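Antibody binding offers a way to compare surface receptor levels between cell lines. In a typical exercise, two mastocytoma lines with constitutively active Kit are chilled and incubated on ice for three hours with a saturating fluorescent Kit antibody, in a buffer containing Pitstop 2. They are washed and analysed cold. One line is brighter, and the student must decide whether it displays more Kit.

Fluorescence in this assay comes from antibody bound to exposed receptors. At 37 °C, clathrin inhibition can send active Kit through rafts to be degraded, which calls for adding filipin and verifying the mature band. That response varies among laboratories and should be tested before any warm incubation.

These cells, however, remained on ice, where both uptake routes effectively stop. The ordinary analysis therefore applies. Gate on live single cells, subtract each line's isotype control median from its Kit median, and compare the results. The line with the higher corrected value displays more Kit.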